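A cardiac physiologist naturally assumes that voltage-dye light collected over a mouse's right ventricle comes from that ventricle. Yet the wall is thin, and the septum beneath probably shines through. During left ventricular pacing, the signal often gains a second, slower rise that mimics delayed conduction. Any detector that pools neighbouring compartments can credit one with the other's activity, so bear this in mind when ordering constructs from us.

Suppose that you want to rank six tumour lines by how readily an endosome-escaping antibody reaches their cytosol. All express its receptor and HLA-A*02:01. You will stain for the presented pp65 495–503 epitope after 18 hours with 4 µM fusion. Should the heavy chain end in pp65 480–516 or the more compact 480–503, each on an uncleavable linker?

This stain also pools two sources: MHC-I loaded within the cell and MHC-I loaded at its surface. Fusion in the medium is your septum. When it ends at the epitope's last residue, it loads from outside without any cut, so a line that admits little antibody could rank highly. Cardiac signals can be partly corrected by their shape, but these complexes stain alike, and the construct itself must exclude the unwanted source.

Order 480–516. Its native tail blocks surface loading and makes presentation depend on processing. Don't economise on length: tails of one to six residues give no presentation, whereas seven or more work and 13–16 work best. Before ranking, confirm that lines staining after 18 hours at 37 °C stay negative after 3 hours at 4 °C, and, since HLA levels and processing differ between lines, normalise each to its staining from a matched amount of the same segment expressed in its cytosol.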